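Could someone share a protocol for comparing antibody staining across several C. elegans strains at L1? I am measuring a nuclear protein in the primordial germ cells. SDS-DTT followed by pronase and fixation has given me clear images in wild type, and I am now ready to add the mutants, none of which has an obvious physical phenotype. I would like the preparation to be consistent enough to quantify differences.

Strains can need very different pronase times to become permeable, even when no cuticle defect has been reported. Some are ready in 7 minutes, others take 15–30, and occasionally one resists even that. Copying your wild-type time could make a slow strain look negative, while extending it for everybody could disintegrate a fast one. Pilot each strain and **take every tube to the same visible endpoint**.

1. Start with similar packed pellets, as larger ones appear to digest sooner. About 5 µL is plenty, and 40 µL is the limit.
2. Rinse in water. Incubate for exactly 2 minutes in 200 µL freshly thawed SDS-DTT, which contains 20 mM HEPES pH 8.0, 0.25% SDS, 200 mM DTT, and 3% sucrose.
3. Dilute with 800 µL egg buffer, pellet at 16,000 × g for 1 minute, and give five egg buffer washes.
4. Digest at room temperature in 100 µL pronase E (15 mg/mL in egg buffer), drawing the worms through a 25-gauge needle a few times per minute.
5. Check 1–2 µL of each sample on a dissecting scope every few minutes. This matters most. Stop when broken worms and single cells (dust-like at 100×) first become more numerous. You want only partial dissociation, with neighboring cells still together.
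6. Immediately add 900 µL L-15 with fetal bovine serum and log the time. Pellet at 1,300 × g for 3 minutes, wash twice in the same medium, and fix.

Missing signal in worms still intact at 30 minutes is a technical failure. An independently built backup is worth having for crucial genotypes.

To quantify, verify somatic staining, then calculate mean germ nucleus fluorescence divided by mean fluorescence of the nearest somatic nucleus within one slice. Average per animal. This requires somatic signal to be unaffected by genotype.

The times are one lab's observations, without systematic testing of their effect on staining, so see whether your ratios drift with digestion time within a strain.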